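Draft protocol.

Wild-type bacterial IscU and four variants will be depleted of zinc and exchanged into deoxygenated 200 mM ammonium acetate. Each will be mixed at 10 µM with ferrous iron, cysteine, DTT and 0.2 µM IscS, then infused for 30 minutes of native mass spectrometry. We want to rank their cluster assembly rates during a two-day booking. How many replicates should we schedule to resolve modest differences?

Comments.

Before counting replicates, notice that every run shares one concentrated ingredient that is never varied. Anything so plentiful can steer a reaction through interactions that would normally be negligible, and repetition only reproduces the bias. In photocatalysis, concentrated ascorbate supplied as an electron donor can dissolve the very dye aggregates that do the work, probably by displacing their counterions.

Here the acetate outnumbers IscS a million to one, and it is known to inhibit assembly, although the mechanism is unsettled. If sulfur supply becomes the bottleneck, unlike variants could look alike however often you ran them. Change the medium before fixing the schedule.

1. Exchange both proteins into deoxygenated 200 mM ammonium formate, pH 8.0. Keep IscS at 0.2 µM, since more produces obscuring sulfur adducts.
2. Formate is partly inhibitory too, so first follow each IscU anaerobically at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. Check that the rankings agree.
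3. Compare pilot infusions in formate with the optical curves, and set the replicate number from the scatter among those infusions.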